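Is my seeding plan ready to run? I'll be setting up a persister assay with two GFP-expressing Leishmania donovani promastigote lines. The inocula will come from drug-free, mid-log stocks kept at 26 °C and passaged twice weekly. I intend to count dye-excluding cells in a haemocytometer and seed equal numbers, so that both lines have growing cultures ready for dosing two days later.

You are using a stain to anticipate growth, which can overpromise when cells keep their outward integrity but lose a more demanding ability. After some drug regimens, quiescent promastigotes stay green and exclude dye yet mostly fail to regrow, and staining can misorder lines for recovery.

That requires a population whose ability to divide is in doubt. Your count comes before any drug, from stocks that are multiplying exponentially, so there is no arrest to escape.

Go ahead with the seeding as written. Mix each stock well, count both chambers, and dilute to the same density of dye-excluding cells in fresh medium. That count is a sound basis for these inocula.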